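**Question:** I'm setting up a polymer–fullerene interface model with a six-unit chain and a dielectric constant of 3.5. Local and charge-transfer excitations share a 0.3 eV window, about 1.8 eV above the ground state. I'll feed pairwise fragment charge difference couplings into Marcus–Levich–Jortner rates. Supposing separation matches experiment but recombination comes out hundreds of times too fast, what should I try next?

**Best answer:** Look at where you've decided how many ingredients the model has. With too few, the surviving parameters must account for the missing ones. People measuring liquid protein droplets meet this when they assume one relaxation process and unknowingly report the timescale of a second, faster one.

Your missing ingredients are the states outside each pair. Their mixing probably pollutes the transition charge, and the formula scales that error by the gap. Adjusting reorganization energy to match experiment could simply hide it.

Recombination can thus be the worst affected channel despite its large gap. Its couplings can be 30 to 100 times too big, even for fairly pure states, while separation couplings stay within roughly threefold. Reports conflict, and those sizes may not transfer to your interface, so check directly. Diagonalize the charge-difference matrix over the ground state and all low excitations, rediagonalize the Hamiltonian in neutral and charge-transfer blocks, and add states until stable. If this is the cause, the recombination coupling should drop sharply.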